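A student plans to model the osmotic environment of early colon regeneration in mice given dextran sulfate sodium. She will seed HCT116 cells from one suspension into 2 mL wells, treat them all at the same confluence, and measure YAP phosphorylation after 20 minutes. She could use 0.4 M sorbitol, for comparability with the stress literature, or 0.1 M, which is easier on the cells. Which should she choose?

Cell crowding is the familiar confounder in YAP experiments, but her wells are matched for it. What separates the options is intensity, and it is tempting to regard them as loud and quiet versions of one experiment. Yet turning up a stimulus can bring in additional machinery that overrides the first response. The two versions then answer different questions.

Colonic contents rise by roughly 100 mOsm/kg early in regeneration, so the first option imposes four times the tissue's increase. It should activate LATS kinases and add inhibitory phosphate to YAP, inviting the conclusion that the healing colon's osmolality holds YAP back.

She should choose 0.1 M. At that concentration the response can run the other way: OXSR1 restrains the Hippo kinases, YAP phosphorylation declines and target genes are induced. She adds 222 µL of 1 M sorbitol made in medium to each treated well, gives controls 222 µL of medium, and looks for lower phospho-S127 and phospho-S381 relative to total YAP. Higher CTGF and CYR61 transcripts would confirm activation.

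The evidence for this mild response is limited, and other laboratories' results are mixed. Her first experiment should therefore span 0, 0.05, 0.1, 0.2 and 0.4 M, with the highest dose serving only as a contrast. If her line reverses, the crossover will probably lie between 0.1 and 0.2 M.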